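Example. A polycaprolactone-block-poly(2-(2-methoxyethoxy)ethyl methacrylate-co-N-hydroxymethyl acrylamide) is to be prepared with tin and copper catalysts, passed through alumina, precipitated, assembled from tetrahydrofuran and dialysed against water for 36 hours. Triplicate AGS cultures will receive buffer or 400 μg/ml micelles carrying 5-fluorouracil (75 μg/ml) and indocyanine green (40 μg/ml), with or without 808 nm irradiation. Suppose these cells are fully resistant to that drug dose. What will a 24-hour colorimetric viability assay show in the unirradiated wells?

The obvious expectation is viability close to that of the buffer control. The cells resist this dose of 5-fluorouracil, and indocyanine green at 40 μg/ml has little toxicity without irradiation.

That would change if the carrier itself killed cells, which would require a membrane-damaging polymer or enough toxic material left over from synthesis. This polymer is uncharged, so it lacks the cationic groups that make many carriers disrupt membranes. Its polycaprolactone core barely degrades in a day, and its ethylene glycol-based shell is of a generally well-tolerated type. A dose of 400 μg/ml is only 0.04% by weight.

The catalysts, monomers and solvent could be harmful in quantity, but alumina removes most of the copper, precipitation removes monomers and some tin, and 36 hours of dialysis clears tetrahydrofuran and other small solutes. As a rough illustration, even 100 ppm of residual metal in the polymer would contribute only 0.04 μg/ml to the medium. That is below 1 μM for either copper or tin, and well under the levels at which these residues would be expected to kill cells in 24 hours.

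Carrier toxicity is therefore unlikely to alter the result, and the first expectation holds. The unirradiated micelle wells should show roughly 90 to 100% of control viability, with any small dip comparable to the scatter among triplicates.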